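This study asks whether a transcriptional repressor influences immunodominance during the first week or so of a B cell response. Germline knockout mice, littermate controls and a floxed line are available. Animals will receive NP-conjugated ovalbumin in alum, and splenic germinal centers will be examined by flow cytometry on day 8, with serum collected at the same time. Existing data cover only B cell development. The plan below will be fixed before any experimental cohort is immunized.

**Antigen selection.** We will first identify two lightly haptenated conjugates under which NP and OVA binders coexist, one dominated by each. Every batch will be qualified in wild-type spleens eight days after a 100 µg intraperitoneal dose mixed 1:1 with alum. Preparations carrying about 17 or more NP are excluded, because their nearly complete NP dominance can conceal altered competition.

**Preparation.** Candidates will come from overnight, room-temperature reactions of NP-OSu (100 mM in DMSO) and OVA (10 mg/mL in pH 8 carbonate buffer) at approximately 1:1, 5:1 and 10:1 molar ratios, followed by precipitate removal and PBS dialysis. Target densities, estimated by (A430/4230)/(A280/30590), are 3 and 9. Pilot behavior overrides these nominal values.

**Measurement.** Each genotype will be tested with each conjugate. Live B220+ Fas+ GL7+ cells will be scored in separate tubes for NP-PE and OVA tetramer binding. Tetramers will be freshly assembled for two hours on ice from monobiotinylated OVA and streptavidin-PE (4.1:1 molar).

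**Primary endpoint.** Genotypes will be compared on the per-mouse ratio, defined as OVA/NP for the OVA-favoring conjugate and NP/OVA for the NP-favoring one. Individual frequencies, their sum and overall germinal center size will accompany it, since composition can change at constant size.

**Interpretation.** An increase in both ratios in knockouts will support restraint of dominance. Enrichment of the same specificity under both conditions will point toward a repertoire or antigen-specific explanation. Supporting assays will cover naive precursor frequencies, anti-NP and anti-OVA serum IgG1, and OVA epitope integrity by ELISA.

**Follow-up.** B cell-specific deletion will assess intrinsic action and may recover only part of the phenotype. A negative mixed chimera, particularly with dense antigen, will not count as refutation, because chimeras measure competition between genotypes.

**Limits.** Precedent is confined to one gene on day 8, making the reversal an essential internal check. The endpoint may include competition before germinal center entry and does not address sequence diversity or later selection.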